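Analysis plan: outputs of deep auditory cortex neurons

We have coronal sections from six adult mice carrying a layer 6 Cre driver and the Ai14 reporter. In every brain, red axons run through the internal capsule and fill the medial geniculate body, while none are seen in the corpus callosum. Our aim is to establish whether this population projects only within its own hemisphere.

The natural first analysis is to score the callosum with the thalamic pathway as a positive control. We will not rely on this, because Ai14 can display dense bundles while entirely missing scattered axons, in all six mice alike. Its bilateral labeling also disguises incoming branches as local ones.

We will instead inject one hemisphere with AAV2-CAG-Flex-ArchT-GFP, a strong, Cre-dependent membrane label, starting at 200 nL and allowing three to four weeks. Separate animals will receive auditory, somatosensory and motor injections, including large ones, since small negative injections say little.

Green cell bodies must be tdTomato-positive and restricted to layer 6 on the injected side. We will search serial sections through both the callosum and the opposite cortex, beginning at the mirror site, and tabulate findings against injection size. Contralateral branches will count even without a visible crossing.

Any negative report will specify the areas and injection sizes tested, and we will seek single-axon confirmation before claiming absence. How often reporters miss pathways is unknown, so we will compare both colors in our own line.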